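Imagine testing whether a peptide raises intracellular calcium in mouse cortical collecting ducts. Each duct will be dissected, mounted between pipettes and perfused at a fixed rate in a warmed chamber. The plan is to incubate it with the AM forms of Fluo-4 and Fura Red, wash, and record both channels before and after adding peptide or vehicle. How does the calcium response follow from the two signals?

Each signal depends on how much dye a cell contains, so adequate loading comes first. That becomes an obstacle in the living mouse kidney, where subcapsular Rhod-2 AM barely labels collecting ducts and micropuncture is needed. These ducts, however, are isolated and perfused, and they take up Fluo-4 and Fura Red well by ordinary loading.

After background subtraction, write the signals as G = aL × f(Ca) and H = bL × h(Ca). Here a and b combine each dye's concentration and detection efficiency, and L is the cell volume sampled. With 488 nm excitation, f rises and h falls as calcium increases.

Dividing cancels L, giving R = G/H = (a/b) × f/h. Assuming a/b stays constant during the recording, dividing again by the baseline ratio R₀ cancels it as well. An increase in R/R₀ then indicates increased calcium.

Since faster flow itself raises calcium in isolated ducts, keep the planned perfusion rate fixed. Load by incubation as intended, and compare R/R₀ between peptide and vehicle.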